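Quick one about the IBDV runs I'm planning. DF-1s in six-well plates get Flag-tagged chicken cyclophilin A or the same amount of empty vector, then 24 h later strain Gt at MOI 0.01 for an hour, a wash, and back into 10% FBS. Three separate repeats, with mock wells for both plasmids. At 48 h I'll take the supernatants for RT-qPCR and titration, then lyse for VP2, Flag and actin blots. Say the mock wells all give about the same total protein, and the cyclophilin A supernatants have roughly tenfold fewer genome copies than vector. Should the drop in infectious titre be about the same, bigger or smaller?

Let's write titre as genome copies multiplied by infectious units per copy. We know the first term falls tenfold, so we need to ask whether cyclophilin A changes the second. Starting at MOI 0.01 and collecting at 48 hours allows several rounds of replication, so both assays should mostly be measuring progeny. Leftover inoculum could put a floor under the readings, but after a wash and that much growth in a cell-adapted strain, it should be negligible.

Next we can consider RNA that isn't in infectious particles. Dying cells release viral RNA, and double-stranded RNA is fairly durable, so copies will outnumber infectious units. A similar excess in both arms cancels in the fold change. To alter our answer, the ratio would need to differ several-fold between arms. More cell death in the vector wells could push it a little, but that same death also releases infectious virus. The matching mock protein values argue against the plasmid simply leaving us with fewer cells.

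We might also wonder whether cyclophilin A spoils particle maturation, giving genomes that can't infect and hence a bigger drop in titre. That is possible, but nothing here points to it. Fewer genomes in the supernatant are most simply explained by less replication or spread, with the particles that do emerge being much as usual. Any cyclophilin A carried into the titration will also be heavily diluted by the endpoint.

So we should expect about the same drop, roughly tenfold or one log, with less VP2 relative to actin in the lysates. Endpoint titration is fairly coarse, so something like fivefold to twentyfold would still be agreement. We would only invoke a change in particle infectivity if the copies-to-titre ratio shifted clearly and consistently across the three repeats.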